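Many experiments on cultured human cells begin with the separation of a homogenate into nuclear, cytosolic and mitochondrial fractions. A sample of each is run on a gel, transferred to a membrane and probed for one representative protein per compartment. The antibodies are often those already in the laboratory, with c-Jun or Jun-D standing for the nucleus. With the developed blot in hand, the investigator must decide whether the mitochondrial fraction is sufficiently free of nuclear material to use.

Base this decision on histone H3, a structural component of chromatin. In some human cells, including HepG2, c-Jun and Jun-D also reside in mitochondria, so their bands cannot establish contamination, and further spins may only reduce yield. Load equal protein from each fraction and confirm a strong H3 signal in the nuclear lane. The mitochondrial fraction passes the nuclear check if H3 is absent or barely visible after long exposure, even when a Jun protein is present. Because localization may vary with cell type, validate any alternative marker against H3.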